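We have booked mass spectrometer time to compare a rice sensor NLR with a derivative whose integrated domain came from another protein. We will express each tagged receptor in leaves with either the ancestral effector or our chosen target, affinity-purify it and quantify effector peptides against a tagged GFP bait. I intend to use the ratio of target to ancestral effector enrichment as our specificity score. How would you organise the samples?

Effector peptides reach the spectrometer whenever the effector stays with the bait through washing. It may be held by the integrated domain, by another part of the receptor or by a bridging protein. Your derivative keeps most of its parent, so the ancestral effector could remain enriched after recognition has been lost. Your ratio would then make a clean switch look incomplete, and GFP bait would not expose the error.

1. Before collecting anything, make a third receptor by removing the integrated domain and fusing its flanks. This is the essential addition, because it shows what is recovered without that domain.
2. Purify parent, derivative and deletion with each effector in the same replicated batches. Keep the GFP controls and check bait recovery.
3. Use pilot input blots to match effector accumulation for those batches. A very abundant effector might need Agrobacterium at an OD600 of 0.06 instead of 0.6. Keep the deletion even after balancing.
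4. Measure each effector's binding to the purified replacement domain by calorimetry or analytical gel filtration.
5. In separate infiltrations, score cell death with the helper NLR, including no-effector and no-helper controls. Try another helper allele if the derivative is autoactive. Use this assay for your specificity verdict.
6. Control the target interaction with a stable protein shown not to bind in vitro. An untested interface mutant may still bind.
7. Read the results together. Ancestral effector recovered with the deletion, with no replacement-domain binding and no death through the derivative, indicates unproductive association elsewhere. Target enrichment gained with the new domain, alongside binding and death, supports engineered recognition.

Support for this residual association comes from qualitative blots of very few transiently expressed receptors. Its strength and site are unknown, and a weak contribution from the replacement domain can remain, so interpret the deletion as a control without subtracting it as an exact background.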